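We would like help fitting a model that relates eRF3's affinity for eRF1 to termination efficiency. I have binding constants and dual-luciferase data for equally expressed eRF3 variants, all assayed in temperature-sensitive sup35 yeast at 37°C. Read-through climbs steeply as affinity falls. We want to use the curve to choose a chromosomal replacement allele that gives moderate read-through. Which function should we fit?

Secure the read-through values before fitting anything. Your replacement strain will contain only the variant, whereas the present host may retain inactive eRF3 that competes for eRF1. This would penalize weak binders most and exaggerate your curve, so the chosen allele could give much less read-through than predicted.

1. Move the same constructs into a host with doxycycline-repressible SUP35. Deplete native eRF3 and confirm its loss with a blot that distinguishes it from the variants.
2. Remeasure at 37°C and at your intended working temperature. Percent read-through is 100 × (firefly/Renilla for the stop reporter)/(firefly/Renilla for the sense reporter).
3. Include a partly defective normal binder if possible, expecting agreement between hosts. Keep apparently healthy variants too, since self-association with resident protein can hide defects.
4. Compare hosts at 37°C. If weak binders alone recover, check competition by re-expressing the temperature-sensitive protein.
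5. Fit the depleted-host values from your working temperature, and choose from those.

Support for competition is qualitative, and other labs' findings vary. There is no general correction factor, so determine the shift for every candidate.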